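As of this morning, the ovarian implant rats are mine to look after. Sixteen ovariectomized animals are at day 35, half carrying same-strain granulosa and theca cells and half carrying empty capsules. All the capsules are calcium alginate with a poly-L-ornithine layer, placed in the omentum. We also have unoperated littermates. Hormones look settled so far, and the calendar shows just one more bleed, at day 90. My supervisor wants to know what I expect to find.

I am tempted to answer "more of the same," but our data end just before things could change. Somewhere around days 40-60, estradiol may begin a partial decline with progesterone unmoved. Low FSH and LH would not rule that out, and neither would clean capsules full of living cells. Then again, some labs get lasting output from calcium gels, and the disagreement is unexplained. I have to find out in these rats.

A single final bleed cannot separate a trend from a bad week. I am booking weekly estradiol through day 90, with the other three hormones on the same samples. I will fit each animal's slope after day 40. I will also divide the treated-minus-empty difference in mean estradiol at day 90 by that at day 30, expecting about one if output holds.

If only estradiol sinks, my first suspect is the gel, since luteinization ought to push progesterone up. Calcification is plausible but unproven, so I will request von Kossa on final explants and any archived early ones. Strontium gelling is a lightly tested remedy that I would try beside calcium next time.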